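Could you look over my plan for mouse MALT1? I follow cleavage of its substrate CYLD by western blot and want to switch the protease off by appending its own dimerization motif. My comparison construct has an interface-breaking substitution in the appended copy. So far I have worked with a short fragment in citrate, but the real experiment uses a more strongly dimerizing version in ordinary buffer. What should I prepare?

Build a scrambled-tail control first, preserving the linker and composition while shifting the key contacts out of register. A substitution that abolishes dimerization can leave a tail fully inhibitory, because tethering concentrates it beside an undamaged site. Your stronger dimer may grip that tail even harder, so results with the fragment cannot validate it.

Run unfused, native-tail and scrambled-tail versions of the final protein at matched concentrations in the final buffer. Call the inhibition specific only if the scramble retains unfused activity. Support comes from a single enzyme, which makes that comparison essential.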